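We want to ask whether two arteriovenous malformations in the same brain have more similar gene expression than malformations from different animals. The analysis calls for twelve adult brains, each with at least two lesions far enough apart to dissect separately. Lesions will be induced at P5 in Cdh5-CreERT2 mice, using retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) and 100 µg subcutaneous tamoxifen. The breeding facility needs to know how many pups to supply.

Each lesion stems from a rare initiating event among a very large number of endothelial cells. If these events are independent, counts are approximately Poisson, with a mean λ proportional to dose. In this system, λ ≈ dose/(1.6×10⁷ GC), where GC means genome copies.

The dose must therefore be settled before the pup count. Scaling a gene-delivery dose down to 1×10⁹ GC looks cautious, yet gives λ near 60, with crowded brains and reduced survival. Solving instead for about two lesions gives 3×10⁷ GC, or λ ≈ 1.9, at which mice reach adulthood.

The probability of no lesion is e^(−λ), and that of exactly one is λe^(−λ). The fraction with at least two is thus 1 − e^(−λ)(1 + λ), or about 0.57. Dividing the required brains by this fraction and an assumed survival of 0.80 gives 12/(0.57 × 0.80). Request at least 27 Cre-positive pups, with a margin for chance and for lesions lying too close together.

The proportionality has little data behind it. Pilot your lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC, then substitute your own counts and survival.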